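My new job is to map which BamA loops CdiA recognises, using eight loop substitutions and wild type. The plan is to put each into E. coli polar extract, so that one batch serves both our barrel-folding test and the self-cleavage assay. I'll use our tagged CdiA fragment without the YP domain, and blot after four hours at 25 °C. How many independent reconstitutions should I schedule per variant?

Replicate numbers depend on the gap between wild type and background, and I'm assuming that gap exists because the vesicles suit a different assay. Two activities of one protein can have quite different requirements, especially if the protein does the work in one and only provides a foothold in the other. Repetition can't recover a signal that the conditions have removed.

BamA works on barrels, but is probably just a foothold for CdiA, which appears to insert itself. Extract allows the folding and gives no detectable CdiA cleavage. All nine proteins would sit at zero with beautifully small error bars, and the loops that matter would look like those that don't.

So the folding lipid can't double as the receptor-assay lipid. I'll split each protein, keeping extract for folding and using DMPC for cleavage, at about 600 lipids per BamA. It is the best of the saturated C10 to C14 PCs that are known to work. I needn't fear that such a thin bilayer will make the receptor dispensable, since empty DMPC gives around a tenth cleaved, compared with over 70% with BamA. I'll first make three independent wild-type and empty DMPC batches, assay them at a steady 25 °C, and set the replicate number from their scatter.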